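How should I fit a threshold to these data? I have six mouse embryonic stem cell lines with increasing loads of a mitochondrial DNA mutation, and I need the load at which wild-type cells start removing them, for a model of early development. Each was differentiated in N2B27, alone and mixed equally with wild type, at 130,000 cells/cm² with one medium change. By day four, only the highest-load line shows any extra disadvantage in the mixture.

Hold off on fitting, since these conditions could push your threshold too high. Cells with faulty mitochondria are removed when proline suppresses the ATF4 stress programme they live on. With so many cells and so little feeding, proline may have fallen far enough to spare lines that would otherwise lose.

Take your highest-load line and compare your present density with 40,000, 20,000 and 10,000 total cells/cm². Expect stronger removal towards the sparse end, although findings elsewhere are mixed and this pilot is your check. Exchange a constant volume of medium daily, with proline at about 0.2 mM, and pair each mixture with equally dense monocultures.

Use counts from days three and four to calculate E = 1 − C/M, where C and M are the mutant's final-to-seeded ratios in coculture and monoculture. Rerun all six lines at the density with the largest E and healthy monocultures, confirming that proline withdrawal prevents the loss. Then fit E against mutation load, and report the threshold as specific to those culture conditions.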